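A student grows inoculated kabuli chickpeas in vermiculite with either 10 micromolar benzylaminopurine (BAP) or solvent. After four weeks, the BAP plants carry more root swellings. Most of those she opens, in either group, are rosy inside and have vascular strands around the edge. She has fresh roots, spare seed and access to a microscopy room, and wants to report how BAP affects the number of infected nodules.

**1. What would be wrong with quickly concluding that BAP increased infection?**

The extra swellings may contain no rhizobia. Cytokinin-induced chickpea pseudonodules can have peripheral vasculature and, once mature, a pink centre whose pigment is unidentified. Counting them inflates the BAP group, so even inhibition could look like stimulation.

**2. How should she obtain a defensible count?**

She must examine the cells, including those of rosy swellings.

First, she grows age-matched references. Uninoculated BAP plants are the negative, inoculated solvent plants are the positive, and uninoculated solvent plants reveal contamination.

Next, she counts all swellings and sections them centrally, using a vibratome at 100 micrometres with 3% agarose as support. A razor is acceptable if its sections distinguish the references. She applies 0.05% toluidine blue at pH 4.4, adjusting the time until the references differ clearly.

Large central cells with dark purple contents identify an infected nodule. A swelling is uninfected if several sections contain only smaller cells with unstained interiors. Coloured walls are ignored, and decayed swellings are unscorable.

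If she cannot section everything, she samples randomly within each plant and multiplies its total by the infected fraction. A hypothetical plant with 48 swellings and a quarter of its sample infected would have an estimated 12 infected nodules. She never applies one treatment's fraction to another.

**3. How can she check the pseudonodules for rhizobia, and what remains uncertain?**

She surface-sterilises about ten from different plants in 1% sodium hypochlorite for five minutes, then rinses, crushes and plates them on rhizobial medium at 28°C, with true nodules processed alongside. Since other bacteria may grow, she tests whether any isolates nodulate sterile-grown chickpeas without cytokinin.

Support for pink pseudonodules is qualitative and confined to chickpea, so only her own sections can show how often colour misleads here. Those sections establish infection but leave nitrogen fixation untested.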